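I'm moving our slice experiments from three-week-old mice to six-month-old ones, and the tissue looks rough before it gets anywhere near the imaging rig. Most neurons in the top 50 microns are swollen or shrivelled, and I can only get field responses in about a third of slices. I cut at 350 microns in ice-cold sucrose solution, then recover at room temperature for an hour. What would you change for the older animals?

I'd switch to NMDG protective recovery, with a brief warm step straight after cutting. Adult neurons are prone to swelling as sodium re-enters, and sucrose followed by room-temperature recovery often isn't enough.

Under deep anaesthesia, perfuse transcardially with about 25 ml of cold, carbogenated NMDG-HEPES solution, remove the brain within a minute or so, and cut in the same solution. Follow Ting and colleagues' 2018 JoVE recipe, at pH 7.3 to 7.4 and 300 to 310 mOsm, adding ascorbate, pyruvate and thiourea fresh. Go down to 300 microns for better oxygenation, using a new blade, minimal vertical vibration and a slow advance of about 0.05 to 0.1 mm/s.

Recover slices in NMDG solution at 32 to 34 °C for 10 to 12 minutes, then in room-temperature HEPES holding solution for at least an hour. Time the warm step, since overstaying can impair responses. If cells still swell, use that paper's gradual sodium reintroduction schedule for your age group.

Some surface damage is normal, so judge cells and record 50 to 100 microns deep. If you study LTP, check that it survives the new protocol. The fallback is to keep sucrose but add the perfusion and 30 minutes of recovery in ACSF at 34 °C.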